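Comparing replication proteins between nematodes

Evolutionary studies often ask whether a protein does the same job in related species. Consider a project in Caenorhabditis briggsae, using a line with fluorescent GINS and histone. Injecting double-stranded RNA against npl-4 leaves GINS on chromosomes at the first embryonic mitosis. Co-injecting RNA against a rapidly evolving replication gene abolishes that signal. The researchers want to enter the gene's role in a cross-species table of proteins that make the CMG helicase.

The entry requires an earlier observation. In C. elegans, removing the activation factor SLD-2 also depletes mitotic CMG, so this phenotype cannot establish a role in making the helicase. Relying on it could suggest an evolutionary change where none occurred.

First establish that replication in C. briggsae begins on chromosomes still condensed from meiosis. Look for early EdU incorporation, and test whether cdc-45 RNAi delays decondensation. The readout depends on this timing, which should not be assumed in another species.

If it holds, inject RNA against the candidate alone and follow the maternal chromosomes from the end of meiosis II. Record how long they stay compact and whether GINS is brighter on them than in the surrounding nucleoplasm. Compare untreated and CDC-45-depleted embryos, together with an activation control such as mcm-10 loss, validated in this species.

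Either defect should extend condensation. Enter "assembly" if the compact chromosomes lack GINS despite normal licensing and nuclear GINS. Enter "probable activation" if GINS lingers on them together with CDC-45.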